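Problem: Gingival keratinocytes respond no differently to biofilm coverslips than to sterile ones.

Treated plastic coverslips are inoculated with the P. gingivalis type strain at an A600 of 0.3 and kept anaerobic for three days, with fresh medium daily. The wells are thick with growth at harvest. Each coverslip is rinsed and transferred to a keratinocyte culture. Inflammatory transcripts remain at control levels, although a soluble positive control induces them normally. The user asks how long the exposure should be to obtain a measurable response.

The detail that stands out is the starting A600 of 0.3 on bare plastic. Seeded this heavily on its own, P. gingivalis can form little or no biofilm while still clouding the medium. Nothing here shows that bacteria survived the rinse on the coverslip, and extending the exposure will not help if the keratinocytes are receiving almost clean plastic. Secure the biofilm before adjusting the timing.

1. Rinse a spare coverslip exactly as for transfer and stain it with crystal violet beside one incubated in medium only. Little extra stain despite a turbid well suggests an attachment failure, so lower the inoculum first.
2. For the new batch, give brain heart infusion with hemin and menadione at least 48 hours to reduce. Take a 48-hour anaerobic culture, wash it once with PBS and resuspend it in this medium.
3. Seed at an A600 of 0.01. This is the change that matters most. Use a stock volume of 0.01 × final volume ÷ stock A600, such as 0.25 mL of a 1.2 stock in a total of 30 mL.
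4. Keep the plates anaerobic for 72 hours, changing about three-quarters of the medium every day. There is no need to add extra cells to offset feeding. Rinse gently, once, with PBS.
5. Verify the choice locally, because the disadvantage of dense seeding is an unquantified observation with no established cutoff. Set up 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures, and choose by blank-corrected stain after rinsing. If both broth and coverslip remain clear, investigate viability and anaerobiosis.
6. Support the staining with species-specific qPCR. Do not read this as a live count, as it also measures dead cells and extracellular DNA.
7. Now run the exposure time course, staining a companion coverslip from every batch.

A flat host response says something about the keratinocytes only once you know that a biofilm reached them.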